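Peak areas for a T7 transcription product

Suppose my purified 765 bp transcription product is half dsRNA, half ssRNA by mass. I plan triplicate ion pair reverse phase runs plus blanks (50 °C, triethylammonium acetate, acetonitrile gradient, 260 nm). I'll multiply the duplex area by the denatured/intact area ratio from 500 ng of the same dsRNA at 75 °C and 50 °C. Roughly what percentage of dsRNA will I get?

Let's follow 500 ng of product, containing 250 ng of each form, from the vial to the final number. At 50 °C a 765 bp duplex should stay paired, and ion pair chromatography normally separates it from the corresponding single strand. Excess strand from an annealed transcription product has no free partner, so we expect little conversion between forms.

Next we cross the column, where either form could be left behind. To move 50% to 55%, we would need to recover about 18% less ssRNA than duplex. That is a large selective loss for similarly sized RNAs at this loading on a conditioned, RNase-free column. Retained material would also tend to appear as carryover in our blanks or as drifting areas across injections.

At the detector, the forms really do differ, because stacked duplex bases absorb less. If we give the ssRNA 100 area units, the duplex gives roughly 75 to 80, so the uncorrected answer is about 43 to 44%. Our calibration addresses exactly this. At 75 °C, acetonitrile and the low ionic strength should allow the duplex to melt, and we sum both strand peaks if they separate. Equal injected masses should give a ratio of roughly 1.25 to 1.35, restoring the duplex to about 100 units.

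What remains is that we compare duplex melted at 75 °C with ssRNA measured at 50 °C, where some stacking survives. Warm acetonitrile already disrupts much of that structure, and even a residual 5 to 10% absorbance deficit only moves our answer to 51 to 53%. Base composition differences should usually be similarly minor.

Dividing the corrected duplex area by the sum of that area and the ssRNA area, we should get about 50% dsRNA, within a few percentage points.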